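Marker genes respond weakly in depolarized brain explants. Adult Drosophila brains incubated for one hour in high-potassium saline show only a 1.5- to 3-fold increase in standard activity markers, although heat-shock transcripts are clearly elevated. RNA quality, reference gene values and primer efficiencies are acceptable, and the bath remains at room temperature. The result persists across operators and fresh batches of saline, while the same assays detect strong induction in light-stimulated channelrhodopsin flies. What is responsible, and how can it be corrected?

The likeliest cause is harvesting too early. Fly brains induce activity genes more slowly with KCl than with optogenetics, so at one hour the markers are still weak and stress genes dominate. Heat-shock transcripts can rise without heat, and the optogenetic result shows that the assays work. Incubate continuously for 90 minutes, then lyse immediately. The other candidates, in order, are these:

- The potassium treatment is too harsh. Added KCl makes saline hypertonic, so substitute KCl for NaCl and match osmolarity.

- Dissection or hypoxia has raised the baseline. Rest brains for 60 minutes in shallow, oxygenated saline containing sugars, and minimize handling.

- The recipe limits calcium entry, which fresh batches would not fix. Use about 2 mM calcium and 4 to 8 mM magnesium.

The peak time is uncertain, so measure hr38 and Hsp70 after 60, 90 and 120 minutes of potassium. Include fresh brains, time-matched saline controls and, if the current solution is hypertonic, a sucrose control of equal osmolarity. Choose the earliest time with strong hr38 induction over saline. Elevation in saline alone implicates dissection or culture, while Hsp70 induction by sucrose implicates osmotic stress. If longer incubation fails, try a 10 minute pulse with 80 minutes of recovery, since sustained depolarization inactivates calcium channels.

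If induction still remains near threefold, or a large response is needed, optogenetic stimulation of intact flies followed by rapid dissection at 60 minutes is the better method.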